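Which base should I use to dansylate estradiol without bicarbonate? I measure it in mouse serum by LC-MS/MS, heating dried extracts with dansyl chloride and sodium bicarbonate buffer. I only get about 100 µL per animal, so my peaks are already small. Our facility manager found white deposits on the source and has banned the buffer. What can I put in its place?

Most people would pick DMAP, the standard nucleophilic catalyst, but expect it to cost you about a third of your dansyl product. With pyridine-3-sulfonyl chloride, you would lose more than half. A labeled internal standard keeps the calculated concentrations right while your smallest peaks sink into the noise.

Use quinuclidine instead, which should perform like your buffer. It may help because it is a stronger base and deprotonates the phenol better, though that is unproven. Dissolve the free base in acetonitrile and add it to the dry residue with dansyl chloride, allowing enough to take up the HCl formed. Try 15 minutes at 60 °C, then adjust base and time in spiked extracts until the peak stops growing.

This advice has a narrow evidence base, so verify it against bicarbonate using equal estradiol amounts and the same desalting for both. You want 100 × (quinuclidine product area)/(buffer product area) near 100%, using raw areas. Divert the base to waste and redetermine your quantification limit in serum.

Don't discard your DMAP, though. The choice is reagent-specific, and it works with the aryl fluoride MPDNP-F.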